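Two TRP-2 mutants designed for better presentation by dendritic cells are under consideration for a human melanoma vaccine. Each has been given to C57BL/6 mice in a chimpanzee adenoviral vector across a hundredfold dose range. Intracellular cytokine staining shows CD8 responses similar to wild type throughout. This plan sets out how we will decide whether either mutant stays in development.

Neither mutant will be eliminated on these curves. Adenovirus can conceal an advantage, possibly because dilution leaves each transduced cell making ample antigen. Evidence is limited, so we will check directly.

Mice will receive an intramuscular prime and boost of about 1.5 µg mRNA in lipid nanoparticles, adjusted to place wild type between background and the adenoviral response. We will also compare the vectors' surface antigen expression in donor-matched human dendritic cells. A mutant will be dropped for lack of benefit only if confidence intervals from these comparisons also exclude a twofold gain.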